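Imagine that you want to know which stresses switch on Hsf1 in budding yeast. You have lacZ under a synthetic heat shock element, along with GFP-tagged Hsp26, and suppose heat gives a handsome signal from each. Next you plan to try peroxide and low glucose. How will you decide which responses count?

Most people would demand that both reporters agree. That could discard both responses. In BY4741, peroxide can induce lacZ in exponential cells while Hsp26-GFP barely rises. Starvation can do the opposite, especially in stationary phase, though that evidence is thin. Nobody knows why, and labs' results conflict, so first test both reporters in your own wild type, with your stress and growth phase. Demand agreement if both respond under identical conditions. If just one responds, keep that response as a candidate, and test its dependence on Hsf1 before claiming activation.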